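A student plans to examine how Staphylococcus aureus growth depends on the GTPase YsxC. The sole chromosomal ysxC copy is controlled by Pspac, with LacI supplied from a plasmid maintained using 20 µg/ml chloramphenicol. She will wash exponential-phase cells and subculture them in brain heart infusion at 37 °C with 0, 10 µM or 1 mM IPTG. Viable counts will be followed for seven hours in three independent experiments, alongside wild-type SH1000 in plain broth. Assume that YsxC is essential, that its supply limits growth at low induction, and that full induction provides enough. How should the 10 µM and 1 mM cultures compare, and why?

I start with what IPTG does here. It relieves LacI repression of Pspac, so 1 mM should supply enough YsxC, while 10 µM should supply only part of what is needed. YsxC helps assemble the large ribosomal subunit, so a shortage should reduce the supply of working ribosomes and slow growth. Washing removes inducer but leaves existing YsxC and ribosomes, which must be diluted by division before the shortage shows.

What else differs between these cultures? There is a hundredfold difference in IPTG itself. It is not appreciably metabolised, though, and 1 mM is normally well tolerated by S. aureus. To mimic rescue it would have to stimulate growth substantially in an already rich broth, which is implausible. Any slight burden would instead narrow the expected gap.

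Then I notice that the mutant has a plasmid and chloramphenicol, whereas SH1000 has neither. That could leave even the fully induced mutant a little behind the wild type. Both IPTG cultures contain the drug, but does its effect really cancel? It might not do so exactly, since cells short of ribosomes could be more sensitive to a translation inhibitor. Still, the plasmid confers resistance, so I expect the residual inhibition to be small, and it would widen a gap caused by YsxC shortage without reversing it. I just wouldn't read a small lag behind SH1000 as incomplete rescue.

I expect the two cultures to look similar at first and then separate after a few generations. The 1 mM culture should grow at close to the wild-type rate, while the 10 µM culture should increase more slowly and give lower viable counts over the following hours, because YsxC limits its ribosome production. It should still outgrow the uninduced culture, which should slow most or level off as its inherited YsxC runs down.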